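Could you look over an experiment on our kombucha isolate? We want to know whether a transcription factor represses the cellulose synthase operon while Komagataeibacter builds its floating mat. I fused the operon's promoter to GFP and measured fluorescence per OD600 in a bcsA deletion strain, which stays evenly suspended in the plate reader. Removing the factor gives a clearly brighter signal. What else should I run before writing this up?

Run the comparison in cells that still make cellulose. Losing bcsA could change the promoter's response to your factor, so the increase might largely disappear in a real mat. Evidence for this is limited and comes from another organism, so test it directly.

Grow wild type, both single mutants and the double mutant together in static culture, all with your reporter. Homogenize whole cultures, and normalize all four to lysate protein if lumps remain. Report fold and absolute changes in each background, and base your claim about mats on the bcsA-intact pair.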